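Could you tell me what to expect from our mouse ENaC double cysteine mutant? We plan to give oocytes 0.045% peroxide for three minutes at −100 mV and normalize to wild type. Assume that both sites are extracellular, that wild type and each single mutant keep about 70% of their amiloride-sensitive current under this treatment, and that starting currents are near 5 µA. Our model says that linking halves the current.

You are attributing a difference to one action of a reagent, which misleads if another action feeds the same signal. Endocytosis inhibitors, for example, can also reduce particle attachment, for unknown reasons, and so seem to block entry better than they do.

The equivalent here would be peroxide inhibiting through one unpaired cysteine, a loss that DTT fails to reverse and that inflates the apparent crosslink effect. That would make a single mutant lose more than wild type. Yours both match wild type, so it is the right reference.

Go ahead with peroxide. If your model holds, and the channels start unlinked and nearly all become linked, expect about 35% of the starting current to remain, giving 1 − 0.35/0.70, or 50% inhibition from linking.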